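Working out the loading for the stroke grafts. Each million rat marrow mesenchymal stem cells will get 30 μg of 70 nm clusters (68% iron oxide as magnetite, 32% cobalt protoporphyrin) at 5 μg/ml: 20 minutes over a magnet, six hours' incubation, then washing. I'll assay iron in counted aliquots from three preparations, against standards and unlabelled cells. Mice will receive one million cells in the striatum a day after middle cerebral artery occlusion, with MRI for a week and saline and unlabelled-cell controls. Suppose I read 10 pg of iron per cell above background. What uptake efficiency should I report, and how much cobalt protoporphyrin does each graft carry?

The assay measures elemental iron, whereas the 68% refers to magnetite, which is only 72.4% iron by mass. Each 30 μg dose contains 20.4 μg of magnetite, or 14.8 μg of iron, along with 9.6 μg of cobalt protoporphyrin. A reading of 10 pg per cell is 10 μg per million cells, so the efficiency is 10/14.8, or about 68%. Dividing by the whole cluster mass would wrongly give 33%.

The clusters are taken up as units, so the same fraction applies to the porphyrin. That gives about 6.5 μg per graft, equivalent to 6.5 pg per cell or roughly 10 nmol in total.

Could this load harm the cells enough to distort those figures? It would have to destroy a substantial share during the six hours, leaving fewer cells than I dosed. That is unlikely, because 10 pg is an ordinary iron load for labelled mesenchymal stem cells, the exposure is brief, and the cobalt is held tightly in the porphyrin ring. The loading is also measured on counted cells, and any later change in differentiation cannot alter what they carried at injection.

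I'll report about 68% uptake, with the spread across the three preparations, and about 6.5 μg of cobalt protoporphyrin per million-cell graft, calculated from the iron and the cluster composition.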